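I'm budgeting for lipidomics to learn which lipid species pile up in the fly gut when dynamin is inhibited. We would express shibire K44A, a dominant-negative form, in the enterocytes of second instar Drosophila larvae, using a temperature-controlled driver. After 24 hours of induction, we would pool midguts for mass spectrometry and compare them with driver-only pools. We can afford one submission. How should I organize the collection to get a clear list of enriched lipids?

Collect at about 6 hours, because your list depends on the guts being loaded when you freeze them. In these larvae, K44A packs most of the posterior midgut with droplets by then, but hardly any remain at 24 hours. Your proposed pools would describe the gut after the accumulation had gone.

Before paying for spectrometry, run Nile red stains at 0, 6 and 24 hours on both genotypes, warmed identically on dyed food so that you can see whether they keep eating. Filling and clearing confined to K44A guts confirms the early harvest, while sustained loading above controls permits a later one. Matching changes in controls point you to temperature, diet or stage. If there is no loading, test 3 and 12 hours and transgene expression.

The size of any triglyceride change has not been established, so include internal standards and measure it. Offset the start times to give every pool the same induction, stain a few siblings from each, and submit the 6-hour pools with confirmed loading together with their matched controls.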